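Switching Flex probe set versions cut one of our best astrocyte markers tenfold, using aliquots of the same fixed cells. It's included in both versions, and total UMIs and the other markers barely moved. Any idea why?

Most likely the probes for that gene changed. A gene can appear in both versions with different or fewer probe pairs. One pair can supply nearly all the counts, even for an abundant marker, so replacing just that pair could cost you tenfold. New probes may also target an exon your astrocytes rarely use, or the old ones may have picked up another transcript.

Compare the gene's rows in the two probe set CSVs, including sequences and the included flag, then check per-probe counts in raw_probe_bc_matrix.h5 to see whether the old run's dominant pair was kept. If the probes are identical, confirm that each run was processed with its matching CSV, then ask 10x about the lot.

To combine runs, recount using only shared probes, provided they give enough signal, or leave this gene out of cross-version comparisons and use your other markers. If you need its true level, use RNAscope or qPCR.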